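Nanovials are meant to show which individual cells secrete an antibody, by holding each cell in a tiny open cup that traps its output. During loading, however, loose antibody reaches other cups and makes their occupants look productive. Whenever a product can leave its maker, finding it somewhere does not establish its origin.

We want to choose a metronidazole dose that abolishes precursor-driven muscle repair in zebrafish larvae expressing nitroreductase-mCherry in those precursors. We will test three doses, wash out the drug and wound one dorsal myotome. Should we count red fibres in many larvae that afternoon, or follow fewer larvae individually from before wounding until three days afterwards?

This assay also frees a product near possible collectors. Dying precursors supply mCherry, and injured fibres probably catch it as the cups catch antibody. An afternoon count could make an effective dose look inadequate, prompting needless increases. Stray antibody can be intercepted with a blocker, but no equivalent is established here, so the correction comes during scoring.

Follow individual larvae. Existing fibres can turn transiently red after ablation and wounding, with no precursor ever having fused with them.

1. Include vehicle larvae, and unwounded myotomes in every group.
2. Take 3D stacks after treatment but before wounding, a few hours after wounding, and daily for three days, at fixed settings.
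3. Set aside fibres that were red beforehand.
4. Exclude and report fibres that redden within hours, only at wounds in treated larvae, and then fade.
5. Compare doses by fibres gaining lasting label from about one to two days, using vehicle larvae to set the window.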